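To grow predictable tumours in mice, researchers inject a fixed number of live melanoma cells. Cells from crowded dishes nevertheless give fewer or smaller tumours, probably because they have shifted toward a mature, slow-growing state.

Predatory bugs offered only poor prey eat far fewer of them if they recently had rich food, probably by living on reserves. Neither standardised test erases what came before it.

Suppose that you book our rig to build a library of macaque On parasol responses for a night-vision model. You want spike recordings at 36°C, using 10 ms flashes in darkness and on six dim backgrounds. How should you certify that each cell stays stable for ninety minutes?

Any repeated check will meet tissue with a changing past, and lingering states can pass for changes in health. Backgrounds correspond to the crowding or rich meals, and the check flash to the injection or offered prey.

In these cells, darkness is the vulnerable condition. Dark gain is nonlinear and slightly below maximum, owing to a suppression that appears to ease after light, even without appreciable bleaching. Dark checks could therefore certify a fading cell.

We advise finishing all dark measurements on fresh tissue before showing any background. Next, record a reference near 0.05 isomerizations per rod per second, and revisit it with unchanged flashes after each background. Subtract preflash firing, divide by flash strength, and omit stretches where reference gain shifts persistently beyond its trial-to-trial scatter.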